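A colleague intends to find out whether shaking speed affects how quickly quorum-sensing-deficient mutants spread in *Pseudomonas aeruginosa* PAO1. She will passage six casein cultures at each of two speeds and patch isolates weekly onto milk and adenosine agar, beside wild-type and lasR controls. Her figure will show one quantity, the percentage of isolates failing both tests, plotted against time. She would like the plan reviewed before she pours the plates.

I looked for one particular error. Casein passage of PAO1 selects rpoS mutants that appear normal on both of these plates, even though they grow poorly by themselves and outcompete cooperators when rare. Whenever passing isolates are reported as cooperators, those mutants inflate the total, and a plate with N-acetyl-L-glutamate as sole nitrogen source is needed to find them.

Her figure counts only the double failures and draws no conclusion about the behaviour of the rest. Loss of LasR function makes an isolate fail both tests, whereas loss of RpoS alone affects neither. Any rpoS mutant that retains LasR will therefore be correctly left out of her deficient class. An extra plate would subdivide the passing isolates without moving a single point on her graph.

Her controls are the right ones, and the percentage should be calculated separately for each culture as double failures over all isolates tested. I recommend that she pour the milk and adenosine plates and start as proposed.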